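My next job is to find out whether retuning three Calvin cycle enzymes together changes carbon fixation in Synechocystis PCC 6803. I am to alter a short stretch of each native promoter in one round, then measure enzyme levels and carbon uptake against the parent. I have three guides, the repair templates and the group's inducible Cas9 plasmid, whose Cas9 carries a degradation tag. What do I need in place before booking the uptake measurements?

First I need to know that the promoters have really changed. Otherwise, unchanged uptake could look like evidence that these enzymes do not matter.

Reusing our plasmid is tempting, since tagged Cas9 is enough for a short insertion at rbcL. But with three simultaneous targets in this organism, it rarely edits any of them. The probable cause is a shortage of Cas9 after induction, so a healthy crop of transformants would not reassure me.

I will rebuild with untagged Cas9 behind Ptrc, its whole leader and riboswitch B, on RSF1010 with the templates and weakly expressed guides. That is the more versatile design. I must still budget for few complete triple edits, even with a second induction.

I will select without inducer, move fresh colonies straight onto 0.25 mM theophylline and wait 10–14 days. Then I will screen green, unbleached colonies with PCRs that distinguish each new promoter from the original. The amount of killing cannot settle this. I will book the measurements once a clone has lost the wild-type allele at all three promoters.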